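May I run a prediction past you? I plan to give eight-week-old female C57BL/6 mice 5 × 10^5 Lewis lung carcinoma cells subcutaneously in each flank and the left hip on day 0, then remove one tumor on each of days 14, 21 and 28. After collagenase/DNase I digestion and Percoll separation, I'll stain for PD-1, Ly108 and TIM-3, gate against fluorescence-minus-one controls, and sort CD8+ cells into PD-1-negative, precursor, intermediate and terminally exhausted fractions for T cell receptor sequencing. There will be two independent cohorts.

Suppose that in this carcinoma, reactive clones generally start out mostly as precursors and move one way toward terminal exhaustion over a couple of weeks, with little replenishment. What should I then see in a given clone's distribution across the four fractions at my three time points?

Each time point samples a different tumor, so the prediction requires a clone to progress similarly at all three sites. Tumors implanted together share antigens, age and a circulating T cell pool. The hip would have to lag by a week or so to erase a step in the trend, which is unlikely for abundant shared clones.

Timing matters somewhat more. Priming probably begins within roughly the first week, so early clones may already be partly differentiated by day 14. This shortens the visible trajectory without reversing it.

Sequencing also gives frequencies within each sorted fraction. These must be multiplied by that fraction's share of CD8+ cells, then normalized across the four fractions, or a small precursor pool will be overrepresented. The sort records supply those weights.

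Under the stated assumption, a typical reactive clone should show its largest precursor share (PD-1+ Ly108+ TIM-3−) on day 14, more intermediate and terminal cells on day 21, and mostly terminal cells (PD-1+ Ly108− TIM-3+) on day 28. The intermediate share may peak in between, while the PD-1-negative share stays small throughout. Clones will differ in starting point, but precursors should not rebound, and clones that have used up their precursors should tend to contract.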